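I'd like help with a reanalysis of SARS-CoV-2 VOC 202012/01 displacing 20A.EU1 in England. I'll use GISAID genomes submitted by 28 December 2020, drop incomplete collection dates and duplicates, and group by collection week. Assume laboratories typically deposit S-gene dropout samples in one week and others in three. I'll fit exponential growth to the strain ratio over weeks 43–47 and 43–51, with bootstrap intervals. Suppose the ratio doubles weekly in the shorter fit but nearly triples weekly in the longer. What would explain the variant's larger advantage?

Start with what could have reached the database by 28 December. Week 51 covers 14–20 December, so its samples are only 8–14 days old, and week 50 samples are 15–21 days old. The VOC causes S-gene dropout and arrives in about a week, while 20A.EU1 generally does not and takes about three. Those two weeks will therefore contain most of their eventual VOC genomes but only a small share of their 20A.EU1 genomes. Weeks 43–47 have had time to fill in for both.

This inflates the ratio, potentially many times over, at the end of the series, where points pull hardest on the slope. Bootstrapping only resamples the same biased records. Refit using collection weeks through 48 or 49, or repeat weeks 43–51 with a later download, to see whether any acceleration remains.

The larger advantage is most likely an artefact of faster deposition of dropout samples. Weekly doubling is the better estimate, and the near tripling is not evidence that the variant became more transmissible.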